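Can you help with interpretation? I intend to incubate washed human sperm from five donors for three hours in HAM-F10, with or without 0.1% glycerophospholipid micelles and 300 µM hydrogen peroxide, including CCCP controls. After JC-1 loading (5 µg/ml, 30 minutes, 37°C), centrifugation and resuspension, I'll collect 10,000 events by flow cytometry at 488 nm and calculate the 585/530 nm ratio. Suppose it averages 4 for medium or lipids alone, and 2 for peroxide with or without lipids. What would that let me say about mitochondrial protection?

JC-1 is lipophilic, and 0.1% lipid is roughly 1 mg/ml, about 200 times the dye by mass. Micelles present during loading could therefore soak up dye, reduce red aggregate formation and lower the ratio, hiding a real rescue. Your lipid-only group tests this, however. It contains the same micelles and reads 4, just like medium, so dye capture is not shifting the ratio enough to matter.

The result can be read as it stands. Provided CCCP lowers the ratio as expected, peroxide reduced mitochondrial membrane potential, the lipids alone left it unchanged, and they gave no detectable protection against 300 µM peroxide over three hours. Halving the ratio does not mean that the potential halved, because JC-1 responds nonlinearly.

Compare peroxide with and without lipids within each donor, using five as your sample size, and report the paired difference with its confidence interval. You could then state that 0.1% glycerophospholipid micelles did not prevent peroxide-induced mitochondrial depolarisation under these conditions.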